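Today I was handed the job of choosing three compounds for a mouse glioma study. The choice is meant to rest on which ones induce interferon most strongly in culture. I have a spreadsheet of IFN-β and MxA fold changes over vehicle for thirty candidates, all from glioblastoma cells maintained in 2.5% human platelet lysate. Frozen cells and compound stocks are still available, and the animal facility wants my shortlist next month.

My shortlist depends on those vehicle wells being at rest. Platelet lysate can activate interferon signalling even at 2.5%, which could flatten real responses or prime others. The evidence is narrow, so I need to test our line.

I will adapt cells to 10% fetal bovine serum, initially for two or three passages, then compare untreated phospho-STAT1, IFN-β and MxA with a parallel lysate culture, normalising everything to the serum vehicle. If the media differ, I will retest all thirty, including apparent failures, once the serum baseline is low and stable.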